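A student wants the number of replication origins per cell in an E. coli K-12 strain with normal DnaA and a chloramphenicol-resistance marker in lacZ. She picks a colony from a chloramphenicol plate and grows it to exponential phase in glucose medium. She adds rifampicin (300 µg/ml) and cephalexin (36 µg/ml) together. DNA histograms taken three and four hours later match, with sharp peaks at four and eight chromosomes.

**What is the usual calculation, and when does it mislead?** Mean chromosome number is read as mean origin number. This can overcount when chloramphenicol is the arresting drug, because initiation lingers, even though the peaks look clean.

**Does that apply here?** No. Chloramphenicol only selected the colony. She arrested the cells with rifampicin and cephalexin, the preferred pair.

**What should she report?** She should report 4·f(4) + 8·f(8) origins per cell, where f is each peak's fraction of cells. Findings on the drug difference vary, so any future switch to chloramphenicol would call for a split-culture check.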